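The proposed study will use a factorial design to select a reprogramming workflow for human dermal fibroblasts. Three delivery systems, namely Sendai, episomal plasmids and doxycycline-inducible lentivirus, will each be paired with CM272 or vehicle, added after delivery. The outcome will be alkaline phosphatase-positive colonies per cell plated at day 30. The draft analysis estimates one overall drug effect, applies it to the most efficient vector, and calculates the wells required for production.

The drug effect will be estimated separately for each vector, and the overall estimate will be dropped. In human fibroblasts, CM272 raises lentiviral colony yield about threefold and improves episomal yield, whereas adding it after Sendai transduction abolishes colonies. An average could therefore recommend a pairing that produces nothing.

Each treated arm will be compared with its own vehicle control. The lentiviral arm will receive 200 nM CM272 for the 48 hours before induction. The episomal arm will be treated after transfection, with that schedule as an initial setting subject to adjustment.

Empty wells in the treated Sendai arm, alongside colonies in its control, will be recorded as true zeros. They will not be excluded as technical failures or prompt additional replicates. Production wells will be calculated as the colonies required divided by the colonies per well for the particular pairing, so a pairing with zero yield is ineligible.

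Because neither drug-assisted route is established as superior to untreated Sendai, those yields will be compared directly. Sendai without CM272 will be adopted unless one of them does better.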